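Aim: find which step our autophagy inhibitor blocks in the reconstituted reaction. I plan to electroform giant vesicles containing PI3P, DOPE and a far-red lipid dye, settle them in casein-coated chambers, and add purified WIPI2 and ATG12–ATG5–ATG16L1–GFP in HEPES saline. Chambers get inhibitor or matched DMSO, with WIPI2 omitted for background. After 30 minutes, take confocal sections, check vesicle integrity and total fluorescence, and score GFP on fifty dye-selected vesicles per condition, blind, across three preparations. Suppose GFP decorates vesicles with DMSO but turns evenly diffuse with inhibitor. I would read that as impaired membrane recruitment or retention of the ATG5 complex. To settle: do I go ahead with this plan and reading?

A bright GFP rim means that the tagged complex is more concentrated at the membrane than in the surrounding solution. The question is whether the inhibitor could remove that contrast while leaving the complex bound.

Quenching or absorption of light would dim the signal, whereas a fluorescent compound could drown the rim in background. Either should show in the total fluorescence check. Destruction of vesicles would also remove rims, but integrity is checked, and selection by far-red dye finds membranes whether or not they carry GFP. Protein precipitation or adsorption to the chamber would tend to give puncta, a bright floor or a depleted solution, none of which matches evenly diffuse GFP with fluorescence preserved.

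The DMSO signal could mislead if it reflected direct lipid binding by ATG16L1 rather than recruitment through WIPI2. Omitting WIPI2 measures that contribution, along with any bleed-through from the lipid dye, and shows what failed recruitment looks like. Casein might sequester a hydrophobic inhibitor, but that would weaken an effect and cannot readily explain the one supposed.

Several mechanisms remain compatible with the result. The compound could disturb WIPI2 binding to PI3P, interrupt its contact with ATG16L1, or change the bilayer so that the proteins leave sooner. All fall within impaired recruitment or retention, and the proposed reading names no molecular target. Because ATG7, ATG3 and LC3 are absent, the loss cannot be a secondary consequence of blocked lipidation, although additional effects on those later steps remain untested.

Go ahead with the plan and reading as stated. The existing checks make the risk of an optical or vesicle-damage artefact low, and the result would support impaired membrane recruitment or retention of the ATG5 complex with good confidence.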